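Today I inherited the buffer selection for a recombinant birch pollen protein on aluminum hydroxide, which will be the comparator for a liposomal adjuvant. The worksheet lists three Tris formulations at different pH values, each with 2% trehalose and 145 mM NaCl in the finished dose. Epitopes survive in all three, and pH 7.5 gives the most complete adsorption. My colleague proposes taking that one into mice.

Percent adsorption tells me where the protein sits, but it does not tell me how strongly an animal will respond. That gap matters when a screen favors a dilute buffer containing sugar and hardly any ions. Such a mixture can bind almost everything while making alum look weaker than it should, which hands the competing adjuvant an unearned lead. The evidence for this is limited, but it would be enough for me to add about 140 mM NaCl and compare responses in animals.

Could this screen have led us there? The worksheet gives 145 mM NaCl for every candidate. That figure describes the finished dose, so dilution by the gel is already counted. For NaCl, ionic strength equals concentration, and the Tris adds a little more. Whichever pH we select, the comparator has near-physiological salt.

My colleague's choice is therefore reasonable. I will take the pH 7.5 formulation forward, keep mixing and holding times consistent, and run the planned immunizations. Nothing here calls for extra salt or an additional group of mice.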